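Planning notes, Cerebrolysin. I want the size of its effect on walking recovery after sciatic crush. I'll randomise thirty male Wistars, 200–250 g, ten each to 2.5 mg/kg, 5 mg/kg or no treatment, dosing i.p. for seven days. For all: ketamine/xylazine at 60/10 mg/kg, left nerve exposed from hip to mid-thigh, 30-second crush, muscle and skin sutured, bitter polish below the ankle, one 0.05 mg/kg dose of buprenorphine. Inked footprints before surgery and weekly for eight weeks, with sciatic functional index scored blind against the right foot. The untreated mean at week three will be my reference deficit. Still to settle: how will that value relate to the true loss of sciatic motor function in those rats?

The sciatic functional index compares print length and toe spreads between feet, running from about zero in normal rats to about −100 with complete loss. Without a sham group, wound pain and muscle injury could be counted as nerve deficit. To matter, however, they would have to alter the prints substantially at day 21. The anaesthetic and buprenorphine will be long gone, and the gait effects of exposure alone usually resolve within a week or two. Crushed axons, regrowing at roughly 3 mm a day, will still be restoring their connections to the muscles that spread the toes, so denervation should dominate.

Toe chewing or contracture could also spoil prints, but both are mainly problems after transection, and the bitter polish further discourages chewing.

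The untreated week-three mean should therefore be a fair measure of the sciatic motor deficit remaining at that time, with little contribution from the surgery itself. It should be clearly negative against the preoperative baseline, though already improving from the near-complete loss at week one, making it a suitable reference for the treated groups at the same week.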